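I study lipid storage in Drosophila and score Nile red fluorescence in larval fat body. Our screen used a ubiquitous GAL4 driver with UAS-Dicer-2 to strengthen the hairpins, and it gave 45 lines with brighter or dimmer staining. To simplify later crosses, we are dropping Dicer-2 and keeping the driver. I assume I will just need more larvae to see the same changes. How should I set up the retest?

More larvae will help with the many effects that shrink, but reserve a category for lines that change direction. Extra Dicer-2 deepens knockdown and is especially useful in neurons. Removing it could uncover an opposing role in another tissue, or a different response to partial loss. The limited evidence for strong reversals comes from worms, so your retest must establish whether flies show them.

Raise both genotypes together and match their stages. For each, compute log2(hairpin signal/matched control signal), using controls with or without Dicer-2 as appropriate. Use two-sided tests. Plot one genotype against the other and examine the opposite-sign quadrants, however good the correlation looks.

When a line's two confidence intervals lie on either side of zero, repeat it from fresh crosses and look for delayed, small or damaged larvae. Next, weaken knockdown while keeping Dicer-2, perhaps by rearing cooler with temperature-matched controls. If that reproduces the direction seen without Dicer-2, suspect depth. Otherwise, compare fat-body and neuronal drivers. Consult a mutant or tissue-specific rescue before saying that the gene promotes or limits storage.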